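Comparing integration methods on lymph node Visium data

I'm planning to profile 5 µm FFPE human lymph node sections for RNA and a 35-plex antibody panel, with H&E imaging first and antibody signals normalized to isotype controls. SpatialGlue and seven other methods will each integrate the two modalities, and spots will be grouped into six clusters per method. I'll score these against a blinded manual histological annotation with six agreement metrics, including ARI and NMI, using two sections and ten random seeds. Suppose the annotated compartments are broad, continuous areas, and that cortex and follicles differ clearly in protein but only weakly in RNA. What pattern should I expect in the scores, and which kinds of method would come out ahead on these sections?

Each Visium spot gives a noisy measurement of several cells. Spatial integration methods share information between neighbouring spots, which suppresses noise when those neighbours belong to the same compartment. SpatialGlue combines spatial and feature-similarity graphs, then uses attention to weight the modalities. Methods that ignore position lack that smoothing, and those dominated by RNA can dilute a distinction carried mainly by protein.

Fixing six clusters does affect the scores, since a mismatch with the annotation forces splits or merges. However, every method faces the same constraint, and six is a reasonable scale for broad lymph node compartments. It could reorder close competitors, but is unlikely to erase the advantage of recovering continuous regions and a real protein boundary.

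You should therefore expect methods that use both spatial context and the protein signal effectively to come out ahead, with SpatialGlue likely at or near the top. They should produce coherent domains and separate follicles from cortex. Non-spatial methods that weight protein well should find that distinction but give more speckled maps, while RNA-dominated methods will tend to merge the two. Heavy smoothing may lose the smallest follicles.

The six metrics should broadly agree because they summarise the same overlap, and even the best scores will fall short of perfect because boundary spots are mixed. The ten seeds will show whether small leads are stable, with the ranking applying to these two sections.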